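Adding residues to a protein can change what it does, and so change a genetic result. I have been reading about yeast rescue screens, where a cloned gene can acquire a foreign tail and, by an unknown mechanism, correct a defect that the normal gene cannot. A detection tag can do likewise, falsely confirming the rescue.

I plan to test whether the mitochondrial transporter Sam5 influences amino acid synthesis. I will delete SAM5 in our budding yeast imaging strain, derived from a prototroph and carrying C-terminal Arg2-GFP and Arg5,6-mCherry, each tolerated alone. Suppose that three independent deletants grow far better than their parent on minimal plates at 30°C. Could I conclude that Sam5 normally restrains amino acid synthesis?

I would be inferring native behaviour from an assembly altered in two places. Alterations can combine to create a defect, which another change then suppresses. My tags correspond to the foreign tail: the rescue could be reproducible and still belong only to the engineered proteins. I would be assigning Sam5 a role that I had not demonstrated.

So I could not conclude that. C-terminal tags on Arg2 and Arg5,6 can jointly cause arginine auxotrophy, probably by weakening their assembly, even though cleavage should leave the Arg2-binding kinase untagged. Deleting SAM5 removes that requirement, while making the tagged Arg7 and Arg5,6 pair fail. I will spot untagged, single-tagged and double-tagged cells, with and without SAM5, on minimal plates with and without 1 mM arginine. If the advantage needs both tags and vanishes with arginine, I will report suppression of a tagging defect.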